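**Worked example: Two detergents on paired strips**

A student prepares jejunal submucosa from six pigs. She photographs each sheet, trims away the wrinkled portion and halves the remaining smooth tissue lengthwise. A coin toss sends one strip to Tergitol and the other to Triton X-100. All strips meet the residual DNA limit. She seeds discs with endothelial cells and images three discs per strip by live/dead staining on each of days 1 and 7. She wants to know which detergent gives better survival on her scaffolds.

A hasty result from lengthwise strips can credit a detergent with an advantage that belongs to the tissue. This happens when one strip comes from the smooth region of the submucosa and its partner from the wrinkled region, which can support endothelium much less well. Here both strips were cut from smooth tissue, and chance decided their treatment. The ordinary paired analysis is therefore right, and she can proceed with the data she has.

1. Calculate viability for each disc as 100 × live cells / (live cells + dead cells).

2. Average the three day-7 discs from each strip. They are subsamples of one preparation, so they improve its measurement without adding independent replicates. Report day 1 separately, because the detergent that leads just after seeding may trail a week later.

3. For each pig, calculate d = Tergitol viability − Triton viability. This subtraction removes whatever the two strips share through coming from the same animal.

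4. Plot the six differences. Look at whether they point the same way and whether one extreme value dominates.

5. Calculate their mean and standard deviation, s. The 95% confidence interval is mean d ± t × s/√n. With six pigs there are five degrees of freedom, so this becomes mean d ± 2.57 × s/√6.

6. Interpret the interval. If it lies wholly above zero, it favors Tergitol, and if wholly below, Triton. If it includes zero, the ranking is unresolved, and its ends show how large a difference remains plausible.

7. Examine the images to see whether the preparation with better survival also carries well-spread cells.

She should report the outcome as applying to these endothelial cells on smooth porcine jejunal submucosa in culture. It does not establish performance after implantation, but it answers her question without any new dissection or adjustment.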